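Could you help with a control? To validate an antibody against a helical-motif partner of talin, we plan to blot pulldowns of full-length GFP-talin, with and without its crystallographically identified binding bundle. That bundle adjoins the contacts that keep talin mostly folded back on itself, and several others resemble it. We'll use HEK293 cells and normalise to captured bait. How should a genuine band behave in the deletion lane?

Unequal expression is the usual worry, but normalising to bait covers that. I'd look instead at your assumption that cutting something out can only subtract. A piece of a molecule can suppress what the rest does, so that the shorter version performs better. Receptors displayed on yeast, for instance, can appear in greater amounts once a short greasy stretch is trimmed off, probably because it traps them inside the cell.

Your bundle may help keep its lookalikes hidden. If so, a genuine band could strengthen, and you would discard a good antibody as nonspecific.

In talin, deleting a proven binding domain can raise partner recovery above wild-type, probably because the newly exposed sites outweigh the lost one. Treat wild-type as a possibly masked baseline, perhaps barely above GFP alone. For your negative lane, express the partner with its motif's most buried hydrophobic residues changed to alanine, beside the intact partner. Confirm equal inputs through a tag. A genuine band should weaken with that mutant on either bait.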